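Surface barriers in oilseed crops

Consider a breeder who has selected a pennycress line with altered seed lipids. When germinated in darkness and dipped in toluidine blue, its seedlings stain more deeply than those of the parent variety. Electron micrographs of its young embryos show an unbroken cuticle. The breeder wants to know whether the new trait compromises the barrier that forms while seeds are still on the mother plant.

Neither observation settles the question. A continuous cuticle can be permeable, and seedling leakage can originate after germination. The dye must be applied to embryos, removed intact when fully expanded but before drying. Timing is decisive: in Arabidopsis, the cuticle appears continuous at heart stage, yet dye exclusion only begins near mid torpedo. Because this schedule may differ in pennycress, locate the window by staining successive stages of the parent. Then compare many embryos of both lines at that stage. Increased embryo staining indicates a fault in seed development, whereas leakage confined to seedlings suggests a subsequent one.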